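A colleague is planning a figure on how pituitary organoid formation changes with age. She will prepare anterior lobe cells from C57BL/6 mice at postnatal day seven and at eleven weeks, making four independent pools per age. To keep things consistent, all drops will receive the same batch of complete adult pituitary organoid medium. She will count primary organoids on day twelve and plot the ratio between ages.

This plan is likely to understate the ratio. Complete medium depresses formation from day-seven cells while making no detectable difference to adult yield, so a shared bottle does not affect the groups equally.

She should divide each of her eight pools between complete and reduced medium. The latter is her supplemented serum-free base plus RSPO1 (200 ng/ml), EGF (50 ng/ml), SB202190 (10 µM) and cholera toxin (100 ng/ml). It contains no FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 or nicotinamide. Whether those extras oversupply factors the young cells already make or inhibit them directly is unsettled, and the revision applies either way.

Seeding and counting should match throughout. She should also stain each starting suspension for SOX2 and express yield both per cell and per SOX2-positive cell seeded. Stem cells are three to four times more frequent in pups, so a gap of around fortyfold in reduced medium becomes about tenfold per stem cell.

I recommend putting reduced medium in the main panel, with complete medium beside it.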